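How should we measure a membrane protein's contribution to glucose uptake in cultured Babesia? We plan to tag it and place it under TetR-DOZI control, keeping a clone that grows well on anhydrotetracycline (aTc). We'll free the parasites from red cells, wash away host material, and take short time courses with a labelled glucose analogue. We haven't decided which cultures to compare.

Best answer: People will worry about the red cell's own glucose transporter, but freeing the parasites deals with that.

Think instead about your reference, since the handiest one has itself been modified. Any control that mimics the treatment takes away some of the measured effect. In light-driven disinfection, uncoated plastic can remove bacteria, probably by adhesion, so subtracting it shortchanges the active coating.

Your clone on aTc could similarly have lost uptake already, making the protein seem unimportant. Plasmodium lines can behave this way, probably through incomplete rescue. In Babesia, treat it as a suspicion.

A well-growing TetR-DOZI clone may be defective in both arms, so use four stage-matched cultures: unmodified parent and clone, each with and without aTc. Measure absolute initial uptake per cell. Calculate clone over parent on aTc, then withdrawn over maintained clone. If aTc leaves the parent unaffected, multiply these to get the fraction of normal uptake remaining.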